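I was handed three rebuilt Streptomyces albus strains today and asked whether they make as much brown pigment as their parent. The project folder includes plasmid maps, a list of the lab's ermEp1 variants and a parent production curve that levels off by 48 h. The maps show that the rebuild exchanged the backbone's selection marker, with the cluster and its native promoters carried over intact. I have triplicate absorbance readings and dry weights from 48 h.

These readings come from pigment accumulated up to harvest, so I need to consider whether the strains share a schedule. Putting ermEp1 derivatives in place of a cluster's promoters can delay production by roughly half a day and stretch it over extra days, which would call for long time courses. Here, though, only the marker changed. The same native promoters drive every cluster, so the established harvest is appropriate. I will subtract the medium blank, compare each strain's mean pigment and spread with the parent's, and report the values per volume and per dry weight.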